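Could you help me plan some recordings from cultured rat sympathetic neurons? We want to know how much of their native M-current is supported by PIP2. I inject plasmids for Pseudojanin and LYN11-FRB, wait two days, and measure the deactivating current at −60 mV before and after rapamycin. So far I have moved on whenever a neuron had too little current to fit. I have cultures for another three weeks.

Spend the first cultures measuring what the constructs do without rapamycin. Pseudojanin needs no induction to be active, and it can almost wipe out a very PIP2-sensitive current in advance. A within-neuron ratio would then understate the dependence. Some labs use it with KCNQ channels without trouble, so let your own neurons settle the matter.

Prepare four groups: Pseudojanin with anchor, its dead version with anchor, Pseudojanin alone, and fluorescent marker alone. Patch 10–25 fluorescent neurons in each, two minutes after break-in. Stop skipping small currents, as those neurons may show the largest effect. Measure their amplitude directly if fitting fails.

Convert to pA/pF and compute basal inhibition as 1 − (test group mean / dead group mean). The marker group checks the dead construct, and omitting the anchor shows its contribution.

With equal baselines, proceed to rapamycin, using time-matched dead controls. With a lower baseline, report the shortfall and interpret later responses as belonging to the remaining current. If hardly any remains, consider a voltage-sensitive phosphatase for acute depletion.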